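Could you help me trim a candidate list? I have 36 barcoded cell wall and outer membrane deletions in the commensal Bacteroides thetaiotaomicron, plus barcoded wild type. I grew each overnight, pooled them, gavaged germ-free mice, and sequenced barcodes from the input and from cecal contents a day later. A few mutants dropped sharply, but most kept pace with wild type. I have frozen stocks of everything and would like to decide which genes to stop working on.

Keep them all until you have also dosed a pool of growing cells. Some envelope mutants regain normal shape in stationary phase. They may pass through bile in that state and divide only after reaching shelter, so their barcodes look healthy however deeply you sequence.

Image the strains in both phases in your pooling medium. Then build an exponential pool and a stationary pool, timing harvests from each strain's growth curve and checking shape just before mixing. Match handling and viable dose, using plate counts because odd shapes distort optical density. Sequence both inputs.

For every mutant in every mouse, divide its mutant/wild-type read ratio in the cecum by that ratio in the pool the mouse received. Compare the logs of these indices between pools. Passage both pools in broth to reveal general growth costs, and test bile survival in each phase for mutants that differ.

Set aside genes whose indices stay near one in both pools. Evidence for this masking is narrow, so your comparison will have to show whether it occurs in Bacteroides.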